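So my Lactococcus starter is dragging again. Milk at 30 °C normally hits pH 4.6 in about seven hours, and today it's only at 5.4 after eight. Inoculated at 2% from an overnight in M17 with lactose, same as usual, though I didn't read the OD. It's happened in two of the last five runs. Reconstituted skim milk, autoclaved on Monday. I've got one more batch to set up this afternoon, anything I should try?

Phage is my first suspect with intermittent slowdowns, followed by a weak overnight. For this afternoon:

- Use a different starter if you have one ready, ideally an unrelated strain or frozen concentrate, with freshly sterilised vessels away from the slow batch.
- If you only have the same overnight, read its OD. If it is thin, use 4%, though that won't overcome phage.
- Use another batch of milk if Monday's looks browned, and verify the incubator temperature and pH meter.

Save some slow batch, spin and filter the whey, and spot dilutions on a starter lawn on M17 with 10 mM calcium chloride. Plaques tomorrow confirm phage, so clean with hypochlorite and rotate strains. Otherwise, restart from frozen stock and preculture in milk, since M17 passage lets protease-negative variants accumulate.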